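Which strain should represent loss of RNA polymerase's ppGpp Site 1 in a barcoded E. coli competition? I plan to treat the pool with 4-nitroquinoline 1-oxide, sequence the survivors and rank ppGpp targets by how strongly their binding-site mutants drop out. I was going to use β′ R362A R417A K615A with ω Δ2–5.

Barcode β′ K615A I619A D622A Q623A, keeping ω whole. With this agent, that mutant is nearly as sensitive as a strain that makes no ppGpp. Your proposed allele is much less sensitive, perhaps through residual binding, and would put Site 1 too low in the ranking. Include wild type, a relA spoT deletion and the new allele in that deletion, where it should add no sensitivity. For any mutant that barely drops out, confirm loss of binding against wild-type protein before demoting its target. Build your pool with the four-residue mutant.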